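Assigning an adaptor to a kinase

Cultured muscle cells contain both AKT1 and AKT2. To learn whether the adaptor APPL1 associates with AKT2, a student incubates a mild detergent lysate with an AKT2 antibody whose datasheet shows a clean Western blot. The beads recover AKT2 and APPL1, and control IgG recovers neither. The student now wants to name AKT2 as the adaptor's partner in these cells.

The usual approach accepts a partner that appears with the bait and is absent from IgG, but this tests only for stickiness and carryover. The antibody might also capture folded AKT1, however selective it looks on denatured protein. How often antibodies do this is uncertain, so test yours.

1. Compare its target region across the AKT family, and obtain a selective detection antibody for each plausible cross-reactor.
2. Probe input, IgG and pulldown lanes for APPL1, AKT2 and AKT1 on replicate membranes. A relative invisible in lysate can become visible on beads.
3. Most importantly, repeat everything in AKT2-knockout lysate. Knockdown leaves bait behind and is less decisive.
4. Compare AKT1 between inputs, since a compensatory rise would overstate normal cross-capture.

When the knockout pulldown lacks AKT1 and APPL1 although its input contains them, APPL1 recovery requires AKT2. When both stay above IgG, report the isoform as unresolved and try another antibody validated by knockout immunoprecipitation. Neither outcome establishes direct binding.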